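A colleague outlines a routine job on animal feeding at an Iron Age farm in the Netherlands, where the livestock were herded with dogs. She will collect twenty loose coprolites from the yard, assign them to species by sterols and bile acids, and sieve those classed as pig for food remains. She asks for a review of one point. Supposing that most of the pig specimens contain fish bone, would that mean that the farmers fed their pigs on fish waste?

Going straight from those bones to pig husbandry could credit the pigs with another animal's meals. The result would show that whatever produced the droppings ate fish, and only the lipids would connect that animal to a pig.

At British Neolithic and Bronze Age settlements, coprolites with human lipid profiles can turn out to be rich in dog DNA. That does not establish a similar conflict for pigs or for the Dutch Iron Age, and it is no reason to reject existing pig attributions. But dogs shared this farm, and your conclusion depends entirely on the producer, so the risk is worth checking.

Collect the sediment beside each coprolite as you lift it. Before sieving, take material from the interior and split it between lipids and DNA, so that both describe the same sample. Include pieces that look perfectly typical of pig. Shotgun sequence the interior, the sediment and a blank, starting at about 2–4 million reads. Count pig, dog and human reads in all three, and examine each host's reads for ancient DNA damage. Then read the results as follows:

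- Damaged pig reads well above the controls, with little from the other hosts, support your attribution.
- Damaged dog reads well above the other hosts and both controls favour a dog, without excluding a pig that ate dog tissue.
- Dog reads that lack damage, or reach similar levels in the blank, suggest contamination.
- Similarly abundant dog reads in coprolite and sediment leave the producer unresolved, since the yard soil may itself contain faeces.
- Too few host reads mean that the attribution must be reported as resting on lipids alone.

Where ancient dog DNA dominates, give both results, describe the piece as possibly canine and remove it from the pig count. Base the argument for fish in the pigs' diet on the specimens for which lipids and DNA agree.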